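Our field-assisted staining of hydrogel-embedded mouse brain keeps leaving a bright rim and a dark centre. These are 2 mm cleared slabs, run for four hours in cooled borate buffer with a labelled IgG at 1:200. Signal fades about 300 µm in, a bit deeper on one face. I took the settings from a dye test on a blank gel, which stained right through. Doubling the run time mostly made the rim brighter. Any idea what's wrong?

My best bet is that the field is barely moving your IgG, since similar depths on both faces suggest mostly diffusion. IgG is much larger than a dye and often weakly charged, so the blank gel settings won't transfer. Try pH 9 to 9.3 with 25 to 50 mM borate and no added salt, then raise the voltage stepwise, checking the temperature beside the tissue. Seal the slab's edges so current can't bypass it.

The brightening rim suggests binding also traps antibody on the way in. For an abundant target, try 1:50 and weaken binding during transport with high pH and a little deoxycholate, as in eFLASH, then return towards neutral. Less likely, residual lipid or a tight gel is blocking entry, which calls for longer clearing or less crosslinking.

To separate these, run offcuts with a labelled nonbinding IgG, with and without field, and image fresh cross sections before washing. Deep penetration implicates binding, matching shallow profiles mean weak drive, and a pileup at the entry face suggests tight pores. Cut across an existing slab too, to exclude imaging attenuation.

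If the centre stays dark, switch to Fab fragments or nanobodies, or stain 500 µm slices passively for several days.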